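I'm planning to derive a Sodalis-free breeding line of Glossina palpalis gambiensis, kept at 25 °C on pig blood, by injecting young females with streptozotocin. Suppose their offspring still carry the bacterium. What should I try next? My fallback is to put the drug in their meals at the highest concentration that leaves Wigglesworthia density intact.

That fallback lets one organism's tolerance set the dose for another. When a host is more sensitive than its symbiont, you pass the host's limit while the assay still invites you to go higher. You could end up with plenty of Wigglesworthia and almost no founders.

This happens in G. morsitans morsitans fed horse blood. At 2.5–20 µg/ml the symbiont is undiminished, yet ovaries shrink and births cease after the first cycle, probably from toxicity to the fly. A continuous 0.5 µg/ml keeps females productive and yields Sodalis-free progeny.

I can only suspect the same in your flies, so move to feeding, but test a few concentrations close to 0.5 µg/ml, in every meal from emergence. Follow larvae per surviving female against untreated controls for two cycles or more, retain all pupae, and screen offspring by qPCR and culture. Take the lowest concentration that clears them while their mothers keep depositing.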